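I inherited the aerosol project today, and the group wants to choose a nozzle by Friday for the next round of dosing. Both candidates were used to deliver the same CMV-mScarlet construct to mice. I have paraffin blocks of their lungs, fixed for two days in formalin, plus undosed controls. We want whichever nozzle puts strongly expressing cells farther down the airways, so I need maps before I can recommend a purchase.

Abundant mScarlet, like TagGFP2, can still fluoresce after this much formalin and embedding. An hour's look could spare me two days of staining. I'll dewax, rehydrate, mount in DAPI antifade and take widefield images at the same exposure as undosed lung, skipping heat retrieval because it could kill the remaining glow.

Labs have mixed luck, even with strong reporters, so I'll check a known positive block against an immunostained adjacent section. I'll also stain neighbors wherever deep airways look faint or blank. Otherwise I might reject a nozzle over signal lost in processing.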